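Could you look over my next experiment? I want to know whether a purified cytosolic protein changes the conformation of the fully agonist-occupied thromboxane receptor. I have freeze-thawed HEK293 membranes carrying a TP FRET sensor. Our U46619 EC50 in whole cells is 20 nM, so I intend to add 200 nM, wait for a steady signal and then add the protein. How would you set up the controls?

Establish saturation first. Prostanoid receptors often lose affinity in broken cells, even with direct sensors and matched buffer. Expect an EC50 around 200 to 600 nM, leaving your receptors only a quarter to half occupied. A protein that merely tightened agonist binding could then mimic a new conformation.

Titrate eight half-log points from 6 nM to 20 µM, solubility permitting. Include whole cells to check the shift, as experience across labs is mixed. Then test protein against its storage buffer at about 30 times the membrane EC50, confirming that extra agonist adds almost nothing.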